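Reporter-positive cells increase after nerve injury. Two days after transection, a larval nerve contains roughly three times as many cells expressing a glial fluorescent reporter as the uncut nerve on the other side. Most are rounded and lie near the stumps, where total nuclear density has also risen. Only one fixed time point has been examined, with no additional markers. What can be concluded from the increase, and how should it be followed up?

The result shows that more cells contain the reporter after injury, but not that glia have proliferated, or even that all those cells are glia. Rounded cells crowding the stumps at two days could well be macrophages that have engulfed fluorescent glial debris. Glia may also have rounded up and divided, migrated in, or increased reporter expression. The higher nuclear density fits either recruitment or division.

Establish identity first. Repeat the time point with a macrophage label, such as an mpeg1 reporter in fish or frog, and an independent glial marker such as Sox10. Examine single confocal planes: fluorescence confined to vacuoles suggests engulfment, whereas diffuse signal around a Sox10-positive nucleus supports glial identity. Existing stacks may already offer a clue, and in situ hybridization for reporter RNA can resolve ambiguous cases. If this is the Xenopus olfactory nerve, use vimentin to find the spindle-shaped ensheathing cells, since sox10-GFP can label only a few round cells of unknown identity there. This may not hold everywhere, so check which label wraps axon bundles on the uncut side.

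In the same experiment, give EdU for a few hours before fixation. More EdU-positive glia would support proliferation. Sample at about six hours and one, two and four days, so an early burst isn't missed. If glia accumulate without labeling, time-lapse imaging or photoconversion can separate migration from newly activated expression.

Count nuclei over a fixed nerve length in roughly eight to ten larvae per time point, treating each animal as a replicate. Include sham animals, because the opposite nerve may also respond to injury.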